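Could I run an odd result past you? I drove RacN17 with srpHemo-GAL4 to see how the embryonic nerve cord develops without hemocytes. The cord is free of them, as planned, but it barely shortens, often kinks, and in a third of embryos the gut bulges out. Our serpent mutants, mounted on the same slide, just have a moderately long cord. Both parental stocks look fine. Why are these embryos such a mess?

Most likely the stranded hemocytes are doing harm. RacN17 traps them in the head, where they keep depositing collagen IV while the posterior cord gets little. That lopsided matrix seems to be worse than a simple shortage, and would fit the stalled, kinked cord and herniated gut, though collagen may not explain all the damage. RacN17 therefore overstates how much the cord needs hemocytes, and your serpent mutants are the better guide.

Check the head with a hemocyte marker and collagen IV-GFP for crowded cells and matrix buildup. To test whether collagen is responsible, coexpress dominant-negative collagen IV (Col4a1 G552D) and look for partial rescue, against RacN17 with a neutral second UAS transgene.

For your original question, use the hemocyte-specific srpAS allele as your main test. Confirm by staining that hemocytes are absent throughout the embryo, since an allele that leaves some could simply be a weaker manipulation. Killing the cells with reaper or hid should also give the milder phenotype, provided the driver is clean and they're gone by stages 13 to 14. Report how many embryos kink or herniate and analyze them separately, since their cord lengths also reflect damage.

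If there's no buildup, consider RacN17 expression in the amnioserosa or epidermis, which could disrupt dorsal closure or germ band retraction. Cross your driver to UAS-nuclear GFP and examine stages 10 to 15, particularly the amnioserosa, yolk and glia. Then film the RacN17 embryos dorsally or make cuticle preps. If you find dorsal holes or puckers, try another srpHemo insertion or crq-GAL4, or drop to about 22°C and check that the cord stays clear. Either way, the parents look fine because neither has both GAL4 and its target.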